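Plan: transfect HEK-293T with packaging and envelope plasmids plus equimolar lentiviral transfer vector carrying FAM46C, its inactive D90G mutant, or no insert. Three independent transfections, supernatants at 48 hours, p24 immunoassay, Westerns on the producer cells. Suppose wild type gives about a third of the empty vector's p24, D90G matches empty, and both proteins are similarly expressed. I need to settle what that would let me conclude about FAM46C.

My first question is whether the insert itself could lower the yield, because a longer transfer vector or an extra overexpressed protein can burden producer cells. D90G deals with that well. It has the same length, almost the same sequence and similar expression, yet it matches empty vector. Besides, Gag buds even without a packaged genome, so p24 is fairly insensitive to how well the transfer RNA is packaged. A threefold difference from one substitution points to what the protein does.

Next I wonder whether wild type simply leaves fewer working producer cells, or shuts down plasmid expression generally. To explain this result, it would have to remove about two thirds of their output within 48 hours. A loss that large should usually be visible in the dishes, and it should also pull down wild-type FAM46C relative to D90G, since that protein comes from a cotransfected plasmid in the same cells. Similar expression makes this unlikely as the main cause, although a small growth effect could contribute.

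I also consider what p24 reports. It measures capsid protein in the supernatant, including any outside particles, and says nothing directly about infectivity. In an ordinary packaging culture it is a reasonable measure of physical particle output. Free p24 from damaged wild-type cells would, if anything, shrink the observed difference.

I would conclude that overexpressed FAM46C reduces lentiviral particle production from HEK-293T cells about threefold, as measured by p24, and that this requires a function lost in D90G. That is consistent with a need for its catalytic activity, although it doesn't prove that polyadenylation is the mechanism or show what endogenous levels do. To locate the affected step, I would probe the producer lysates for Gag. Reduced cellular Gag would suggest an effect on synthesis or stability, whereas normal or increased Gag would suggest assembly or release.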